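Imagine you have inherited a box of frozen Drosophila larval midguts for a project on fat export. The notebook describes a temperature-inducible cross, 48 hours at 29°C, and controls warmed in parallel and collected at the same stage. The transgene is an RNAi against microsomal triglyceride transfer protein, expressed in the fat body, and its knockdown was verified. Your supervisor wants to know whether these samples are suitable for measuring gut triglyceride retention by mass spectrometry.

A hasty verdict of "induced too long" would throw away perfectly good samples. That verdict belongs to experiments using dominant-negative dynamin in enterocytes. There, the gut fills with droplets by about 6 hours but has lost much of that load by 24, perhaps because uptake eventually suffers as well. A late dynamin sample might show no rise in triglyceride at all, which is why we collect those early.

Now, what does this notebook say? The target is microsomal triglyceride transfer protein, which the fat body needs to produce lipoproteins. Depleting it leaves the gut short of carriers, and the resulting retention persists. Nobody has inhibited dynamin in these larvae, so the brief harvest window does not apply. Cutting induction to a few hours could simply leave too much of the protein in place.

Tell your supervisor that the box is suitable. Assay a few spare guts to scale the internal standard, extract the remaining pools, and express triglyceride relative to polar lipid. Then interpret the difference from the warmed controls in the ordinary way.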